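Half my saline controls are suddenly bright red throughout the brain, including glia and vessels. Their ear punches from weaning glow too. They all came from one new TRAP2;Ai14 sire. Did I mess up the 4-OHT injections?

No, your injections aren't to blame, because the ear punches were red before you injected anything. Almost certainly the Ai14 stop cassette has been deleted in the new sire's germline, or he inherited a copy that was already deleted. Pups receiving that allele express tdTomato throughout the body without Cre or 4-OHT, and one such copy would give you half of them red. Ordinary TRAP2 leak gives only scattered cells.

A less likely possibility is that he was misidentified and carries a broadly expressed Cre. Here is how I'd sort it out.

1. Check ear tissue from the sire and dams under fluorescence, alongside a known good animal. If he glows, he probably inherited the deleted allele. A dark ear doesn't clear him, since deletion can be confined to the germline.

2. Genotype the red pups for Cre, using an assay that also detects the iCre in TRAP2, and run a PCR spanning the stop cassette. Red pups without any Cre confirm an inherited deletion. Routine Ai14 genotyping usually can't distinguish deleted from intact alleles, so ask specifically for a recombination assay.

3. If every pup carries Cre and the answer remains unclear, test the sire with TRAP2-specific primers and cross him to a wild-type female. Red offspring lacking Cre settle it.

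4. Retire him either way, and don't breed from his offspring. If he came from another colony, tell its owner.

5. Screen the punches from all his litters, including the 4-OHT groups, and exclude every red animal. Dark littermates should be usable if they have the right genotype and their saline controls show the usual sparse background.

For replacement breeders, the safest scheme is to keep TRAP2 and Ai14 as separate lines and cross them to make experimental animals, so Cre and the reporter never share a breeder's germline. If you need to keep double homozygotes, check every ear punch for fluorescence at weaning, which catches this before you spend an experiment on it.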